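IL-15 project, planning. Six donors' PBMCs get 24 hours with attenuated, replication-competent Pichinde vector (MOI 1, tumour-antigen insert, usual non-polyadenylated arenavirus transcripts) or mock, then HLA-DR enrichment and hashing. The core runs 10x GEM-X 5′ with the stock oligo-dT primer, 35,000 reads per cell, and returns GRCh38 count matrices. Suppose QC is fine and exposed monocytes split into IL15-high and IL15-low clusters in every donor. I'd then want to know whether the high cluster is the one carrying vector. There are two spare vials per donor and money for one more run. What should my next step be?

The matrices can't tell me, because GRCh38 contains no vector sequence and any such reads will have gone uncounted. Whether they exist at all is a separate matter. Arenavirus messages lack poly(A) tails, so my first impulse is to spend the spare vials on a run with vector-specific reverse transcription primers.

But oligo-dT isn't perfectly selective. It also primes at internal A-rich stretches, and a replicating vector can make so much RNA in 24 hours that even inefficient capture leaves a usable signal. The 5′ chemistry needs the resulting cDNA to acquire a barcode by template switching, which doesn't require a tail. At 35,000 reads per cell, I think there's a reasonable chance that productively infected monocytes are already visible in the raw files.

What would those counts mean? Capture will favour whichever viral RNAs happen to misprime, and lightly infected cells may fall below detection, so I couldn't read counts as viral load or zero as uninfected. Still, the same sequences are being captured in both clusters, and I only need to know which is enriched, allowing for total RNA per cell. Either direction is plausible, since interferon can induce IL15 in bystanders while arenavirus nucleoprotein dampens that response in infected cells.

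Free vector RNA could also spill into droplets and make bystanders look positive. Hashed mock cells sharing a lane, along with empty droplets, give me that background. Engulfed material might contribute a little too, but a distinct population with high counts would be harder to explain that way. The insert needs more care, because a human tumour antigen could share sequence with its endogenous gene.

So I'll ask the core for the FASTQs and realign to GRCh38 plus the vector segments, counting both strands and excluding ambiguous insert reads. I'll compare clusters within each donor against the ambient background. I'm confident this should come first, though unsure of the yield. The vials stay frozen, and fund-consuming primer work happens only if vector counts prove too sparse.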